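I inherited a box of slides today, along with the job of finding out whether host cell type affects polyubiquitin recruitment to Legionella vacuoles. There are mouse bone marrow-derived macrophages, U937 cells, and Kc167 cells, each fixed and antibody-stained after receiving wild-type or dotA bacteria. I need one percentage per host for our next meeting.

These slides may be enough, since intact macrophages and U937 usually run about 55–80% positive with wild type. But cytosolic polyubiquitin stains too and could hide rings. Labs differ on that for U937, and it is unconfirmed for Kc167, so I should look for myself. If wild type clearly stands apart from dotA in each host, I'll count intact cells. If bright cytosol drowns my positive control, I'll call it unassessable, gently break fresh cells of every type, pellet the nuclei, and spin the supernatant's vacuoles onto coverslips for fixing and staining.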